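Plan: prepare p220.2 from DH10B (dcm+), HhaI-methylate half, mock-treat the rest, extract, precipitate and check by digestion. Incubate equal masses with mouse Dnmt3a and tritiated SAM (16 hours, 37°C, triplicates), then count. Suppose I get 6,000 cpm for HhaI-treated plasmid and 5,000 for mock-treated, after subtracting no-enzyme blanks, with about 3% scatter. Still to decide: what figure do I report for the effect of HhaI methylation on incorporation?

Let's start with the ratio: 6,000 over 5,000 is 1.20, with blanks already subtracted. If the 3% scatter is between replicates, we get a standard error of roughly three percentage points on that increase, so it sits well clear of the noise.

Now, our plasmid comes from a dcm+ host, so it already carries methylcytosine at CC(A/T)GG. Could that stimulate Dnmt3a and hide part of the response? Both halves come from one preparation, so they carry identical marks. To distort our interpretation, those marks would have to nearly saturate a stimulatory response that HhaI methylation also uses. They are sparse, roughly one site per 500 base pairs, and lie outside the CpG context, and Dnmt3a is a de novo enzyme that needs no prior methylation to work. We have little reason to expect substantial masking, and our comparison measures what HhaI adds to this plasmid regardless.

We should also ask about lost acceptor sites, because HhaI fills the CpG within GCGC. Those sites are a minority of CpGs, roughly a tenth, so most of the substrate remains. Their loss could make the gain per available site a little larger, but it is part of the net effect we set out to measure and needs no correction.

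So we report about a 20% increase in tritium incorporation, or 1.2-fold relative to mock-treated plasmid, describing it as the 16-hour endpoint on DNA from a dcm+ host.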